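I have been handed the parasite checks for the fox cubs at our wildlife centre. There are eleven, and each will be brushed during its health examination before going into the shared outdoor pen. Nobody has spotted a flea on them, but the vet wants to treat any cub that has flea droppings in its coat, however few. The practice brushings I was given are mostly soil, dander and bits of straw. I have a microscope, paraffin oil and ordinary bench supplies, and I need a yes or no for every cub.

My first instinct is to put everything under the microscope, since magnification ought to be best for small things. But I would be hunting for perhaps one dark crumb among hundreds, and I could easily scan past it. Droppings are largely dried blood, which spreads in water. A wet-paper test should turn that crumb into a mark much larger than itself. With dog brushings, slides alone can lose close to half of the detectable positives, mainly the light ones, and light ones are what I expect here.

I still want a slide, because it catches the occasional case that paper misses and also shows mites. Oiled debris is no use on paper, so the division has to come first.

I will brush each cub's whole body vigorously with gloved fingertips over a clean tray, pick out the hair and make two equal piles, however innocent the material looks. I will keep scabs out.

The first pile gets scattered on white blotting paper with three drops of water, and I will set a timer for ten minutes of drying. Meanwhile, I will mount the second in paraffin oil, lower the condenser, set a moderate light and cover the whole coverslip row by row at ×40 overall. I am looking for dark red particles, either round or comma-shaped, and noting any mites or eggs. When the timer rings, I will tap the paper from behind and inspect it for reddish halos.

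A single halo or a single typical particle means yes. Only two negatives mean "not detected".

Cubs scratch each other, so a stain with a negative slide calls for a look at the skin. If I suspect mites and see none, I will collect more. I am also borrowing from modest evidence in dogs, so I will log both readings and try some plain enclosure soil on paper to learn how it stains.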